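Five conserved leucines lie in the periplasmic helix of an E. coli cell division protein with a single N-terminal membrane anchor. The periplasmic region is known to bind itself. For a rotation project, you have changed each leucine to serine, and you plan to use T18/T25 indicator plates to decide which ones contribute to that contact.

**Which part of the protein belongs in the fusions?**

Use the entire periplasmic region alone, tagged at its N-terminus, with the same change in both copies.

**Where should those fusions end up?**

They belong in the cytoplasm, so include neither the anchor nor a signal peptide. Confirm that the unmutated pair gives strong color there.

**Suppose a stable mutant is white in this form but blue at full length. Which result counts?**

Treat it as impaired. Membrane-bound fusions keep their natural orientation, yet can report a robust interaction even when the contact is weakened.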